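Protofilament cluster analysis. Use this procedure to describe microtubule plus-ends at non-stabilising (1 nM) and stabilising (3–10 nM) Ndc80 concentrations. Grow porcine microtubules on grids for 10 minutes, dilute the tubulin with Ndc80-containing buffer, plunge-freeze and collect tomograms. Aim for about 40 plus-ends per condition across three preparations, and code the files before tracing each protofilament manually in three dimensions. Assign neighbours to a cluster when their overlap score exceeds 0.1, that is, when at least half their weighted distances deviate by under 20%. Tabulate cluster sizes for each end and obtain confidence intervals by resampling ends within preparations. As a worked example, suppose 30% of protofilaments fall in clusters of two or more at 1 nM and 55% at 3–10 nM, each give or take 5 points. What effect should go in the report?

Let's ask what this score needs. It suits microtubule ends whose flared protofilaments can be traced individually, and assumes that neighbours following similar paths are associated. We still have that material here. Ndc80 adds density, but at these concentrations it is unlikely to obscure the tubulin paths enough to manufacture a 25-point difference. Tomography's uneven resolution should affect both groups similarly.

What about our cutoff of 0.1? Moving it will change both percentages, but we apply the same rule to coded files in both conditions. To erase the contrast, roughly a quarter of protofilaments would have to sit just across the boundary in one group, or the score distributions would have to cross. Nothing here suggests that, and rescoring at nearby cutoffs would easily document it.

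We should report that the clustered fraction rose from 30% at 1 nM to 55% at 3–10 nM, an increase of 25 percentage points, or about 1.8-fold, at the stated threshold. If the five-point margins are independent confidence intervals, the difference carries roughly ±7 points, with the final interval taken from our resampling. Stabilising Ndc80 concentrations are thus associated with more protofilament clustering, although this alone does not show that clustering causes stabilisation.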